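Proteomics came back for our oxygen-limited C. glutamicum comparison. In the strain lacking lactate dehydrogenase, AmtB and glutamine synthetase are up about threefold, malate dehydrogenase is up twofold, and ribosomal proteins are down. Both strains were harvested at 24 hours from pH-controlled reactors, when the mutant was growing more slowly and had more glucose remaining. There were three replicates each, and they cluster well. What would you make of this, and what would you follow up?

The mutant looks nitrogen limited. AmtB and glutamine synthetase are both repressed by AmtR until nitrogen runs short, and slow growth with glucose remaining fits that. Higher malate dehydrogenase plausibly reflects NADH disposal through malate and succinate, while lower ribosomal proteins are expected with slower growth of almost any cause. The clustering shows reproducibility, but this one time point can't separate direct effects of the deletion from differences in the broth.

If you control pH with ammonia, there is a simple candidate explanation: the parent makes lactate, draws more base and so receives more nitrogen. Check too whether your reactor medium omits urea, as adding it back can bring this mutant's growth close to the parent's.

I'd follow up in this order:

1. Measure ammonium in the harvest supernatants, and total the nitrogen supplied by medium and base for each reactor. A few mM or less in the mutant alone would largely settle it.
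2. Check the rest of the AmtR regulon in your existing data, including GlnK, GlnD, GltBD, urease and the Urt transporter. A coordinated rise is much stronger evidence than two proteins.
3. Repeat with equal, ample nitrogen, using KOH or NaOH for pH control and keeping ammonium above about 50 mM. Standard CGXII levels of 20 g/L ammonium sulfate and 5 g/L urea are a sensible start. If growth recovers and AmtB falls, that part of the phenotype came from cultivation. Urea may also help by releasing CO2 for succinate formation, so test equivalent ammonium and bicarbonate separately before crediting nitrogen alone.
4. Measure lactate, succinate, malate, acetate and pyruvate. More succinate per glucose would support the redox interpretation, since enzyme abundance alone doesn't show flux.
5. Sample before oxygen limitation, a few hours into it and at 24 hours, so you have a comparison before growth diverges. Targeted qPCR of amtB, glnA and mdh is enough initially.

If ammonium is plentiful and urea doesn't help, look at altered nitrogen signalling by measuring intracellular 2-oxoglutarate and glutamine, complementing ldhA and sequencing the strain, particularly amtR, glnK and glnD. Until then, I wouldn't choose engineering targets from the nitrogen or ribosomal changes.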